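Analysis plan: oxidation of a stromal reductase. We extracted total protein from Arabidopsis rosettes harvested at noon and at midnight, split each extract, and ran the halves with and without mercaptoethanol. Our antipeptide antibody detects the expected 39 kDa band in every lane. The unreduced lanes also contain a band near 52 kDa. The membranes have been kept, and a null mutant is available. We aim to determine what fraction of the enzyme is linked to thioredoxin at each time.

We will provisionally score the 52 kDa band as the Rubisco large subunit (RbcL). Omitting reductant can increase nonspecific antibody signal on this abundant protein, so clean reduced lanes do not establish specificity. Evidence for this effect is limited, and we will test it with our antibody. We will overlay the signal on a total protein stain, check for monomer loss, and run unreduced null mutant extract beside wild type. Persistence in the mutant will identify the band as off-target. We will calculate a linked fraction only after showing that the band contains the reductase.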